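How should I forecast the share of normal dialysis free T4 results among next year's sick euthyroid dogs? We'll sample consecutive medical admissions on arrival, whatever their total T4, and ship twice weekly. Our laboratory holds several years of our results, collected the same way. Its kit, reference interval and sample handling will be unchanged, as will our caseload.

A change of assay would be the obvious worry, but yours stays the same. Borrowing an overall rate can also mislead when it is applied to a subset stripped of its likeliest passes. Thus figures for all sick dogs overstate normal free T4 in those with low total T4. That subgroup's rate varies unexplainedly between laboratories, from 41% to 97%, and you would check it locally if it were your target.

That error requires selection, though, and you are taking every admission. Dogs with normal total T4 belong in your forecast just as they do in the records. Use the laboratory's pooled proportion for your sick euthyroid dogs, counting one admission sample each, and give its exact binomial interval.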